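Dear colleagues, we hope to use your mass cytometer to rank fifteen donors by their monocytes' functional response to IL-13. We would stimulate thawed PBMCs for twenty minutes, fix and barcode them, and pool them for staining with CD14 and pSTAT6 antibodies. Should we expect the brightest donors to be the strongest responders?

Tube-to-tube staining variation would be most people's worry, but pooling your barcoded samples takes care of it.

What remains is that you'd infer a finished response from its opening step. Anything that breaks afterwards goes unseen, so success gets overcounted. Protein biochemists meet this pattern when zinc-finger preparations look correct on a blot yet, for unknown reasons, reveal no DNA-binding motif.

Your brightest donors could similarly include weak responders. In B cells, pSTAT6 misranks people because a variably expressed, truncated IL-13Rα1 triggers it while curbing later gene induction. We can only suspect this in monocytes, so test it first.

Culture cells from several donors, including the brightest, with and without 20 ng/mL IL-13. Measure CD23 on live monocytes at 24 and 48 hours, subtracting the untreated value at each time, and plot that against pSTAT6. If bright donors repeatedly induce little while others respond, rank everyone on CD23 and report phosphorylation alongside.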